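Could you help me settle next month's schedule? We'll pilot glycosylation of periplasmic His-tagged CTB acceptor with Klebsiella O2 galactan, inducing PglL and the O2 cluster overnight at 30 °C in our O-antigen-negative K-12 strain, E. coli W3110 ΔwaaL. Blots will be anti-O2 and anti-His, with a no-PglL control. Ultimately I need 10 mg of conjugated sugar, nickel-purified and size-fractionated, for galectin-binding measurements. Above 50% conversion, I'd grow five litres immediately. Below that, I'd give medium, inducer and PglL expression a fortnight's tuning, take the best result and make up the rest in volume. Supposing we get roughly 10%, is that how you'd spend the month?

At 10%, the volume could be considerable. If a sugar chain weighs about as much as a CTB subunit, 10 mg of sugar requires roughly 100 mg of total CTB, or 200 mg if purification loses half. At an illustrative 5 mg per litre, that is forty litres, so a lot rests on the fortnight's tuning.

Tuning works when enzyme levels or growth conditions are limiting and the host otherwise leaves the pathway alone. Deleting waaL supports that by stopping the ligase from diverting glycan onto lipid A core. But K-12 is called O-antigen-negative because of what is missing from its surface, and that doesn't mean the machinery is gone. W3110 has an insertion in wbbL and retains the other O16 genes, including glycosyltransferases, whose products might interfere with an incoming pathway. It also makes enterobacterial common antigen from the same WecA-made, lipid-linked GlcNAc primer that your galactan needs. If the supply of finished galactan is limiting, more PglL could leave you near 10% two weeks later.

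That is a risk rather than a diagnosis. Your no-PglL control and two blots should establish that the ladder is O2 conjugate, so I'm not worried about mistaking free glycan for product, but they won't tell you why most CTB stays bare. Nor will purification fully compensate, because CTB forms pentamers and bare subunits will travel with glycosylated ones through both columns.

So at 10% I'd keep the tuning but start changing the host on the same day, since the two jobs can overlap. Make one derivative lacking the residual O16 genes, with glf supplied by your O2 cluster, and another lacking wecG, which blocks the common antigen branch while preserving WecA. In week three, compare both with the parent under your best conditions, judging by conjugated sugar recovered per litre. Scale a derivative in week four if it wins. If neither does, use the tuned parent and let its measured yield set the volume.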